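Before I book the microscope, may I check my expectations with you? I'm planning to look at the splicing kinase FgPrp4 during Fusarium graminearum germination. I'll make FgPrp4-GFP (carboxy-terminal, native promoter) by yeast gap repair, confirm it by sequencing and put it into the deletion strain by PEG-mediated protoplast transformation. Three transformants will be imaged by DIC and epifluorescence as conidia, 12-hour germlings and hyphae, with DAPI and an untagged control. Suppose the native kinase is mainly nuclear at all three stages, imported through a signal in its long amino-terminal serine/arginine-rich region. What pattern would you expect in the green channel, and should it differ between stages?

The first consideration is whether GFP could misdirect the kinase. The tag adds about 27 kDa at the carboxy terminus, at the opposite end of the sequence from the import signal. The fusion, roughly 110–130 kDa, is well above the approximate 40–60 kDa range for ready passive passage through nuclear pores, but easily handled by active import. Mislocalisation would require masking of a long, flexible region or extensive cleavage of the tag, and neither is especially likely. Even reduced catalytic activity need not prevent import, and restored growth in the deletion strain provides a direct check of function.

Brightness is the next consideration. As a rough estimate, a nucleus 2 µm across holds 4 femtolitres, so 1,000–5,000 molecules would give 0.4–2 µM GFP. That should be visible with a good objective and camera, and the untagged control will identify wall or vacuolar autofluorescence. Native-promoter expression, even from a few integrated copies, is unlikely to saturate import machinery that handles vastly more cargo.

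Timing is also comfortable. Import takes minutes and GFP maturation takes tens of minutes, whereas conidium formation and germination take hours. Rapidly growing cells may hold some immature GFP, but this would only dim the signal modestly without moving it.

The expected pattern is therefore green fluorescence concentrated in the DAPI-stained nuclei, with faint cytoplasmic signal and no corresponding nuclear signal in the untagged control. Conidia should typically show one green nucleus per compartment, while 12-hour germlings and hyphae should show multiple nuclei distributed along their length. The signal may be uneven within nuclei or weaker over nucleoli. Brightness and nuclear number may vary between stages, and brightness between transformants, but the localisation should remain mainly nuclear at all three stages.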